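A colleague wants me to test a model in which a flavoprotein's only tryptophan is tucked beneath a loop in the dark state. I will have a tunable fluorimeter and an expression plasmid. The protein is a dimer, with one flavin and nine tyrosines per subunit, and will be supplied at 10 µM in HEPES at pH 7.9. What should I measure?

Any spectrum I take will have to identify its source as well as describe it. That is risky when native material can imitate the probe. Chloroplasts do this under the microscope, producing a green outline that suggests a tagged protein where none need be.

Here the imitator would probably be tyrosinate, which forms near pH 8 in some proteins. Its 340–345 nm emission resembles partly exposed tryptophan, so I might reject a correct model.

Even 295 nm excitation can admit this second emitter. My first spectrum will therefore be of a tryptophan-free mutant, at the same concentration, pH and settings. Only if that is dark will I interpret the original's peak or quenching. If it glows, I will install 7-azatryptophan, excite at 310 nm and detect near 380 nm, requiring normal kinetics and no band from unlabelled protein.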